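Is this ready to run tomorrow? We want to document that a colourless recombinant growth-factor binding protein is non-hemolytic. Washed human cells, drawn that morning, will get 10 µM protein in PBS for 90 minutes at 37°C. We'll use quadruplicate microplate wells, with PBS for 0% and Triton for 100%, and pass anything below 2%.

Aged blood would be the common concern, but yours will be hours old.

What catches my eye is that a claim of no effect depends on one control being unharmed. When the control is already affected, a real effect can disappear in the comparison. Malaria parasites kept on a drug to sustain a transporter can have poor transport anyway, possibly from incomplete expression, so depleting it seems to do nothing.

Your PBS wells can similarly start from damage, because washed cells can lyse without protein. Your sample may protect against that, probably by coating surfaces, and so pass despite causing some lysis.

Make one change first, as matching PBS wouldn't demonstrate zero hemolysis. Add 10 µM bovine serum albumin in the same buffer, also matching by mass if the sizes differ greatly. Apply your limit to 100 × (test − albumin)/(Triton − albumin), and report PBS separately.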